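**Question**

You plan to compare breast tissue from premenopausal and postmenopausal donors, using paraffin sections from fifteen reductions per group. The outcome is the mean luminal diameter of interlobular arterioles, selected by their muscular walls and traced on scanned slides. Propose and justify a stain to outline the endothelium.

**Model answer**

Using one label across two groups raises the possibility of unequal recognition, in which a variant lacking the recognised feature is scored as absent. An enzyme test for terminal galactose, for example, overlooks zebrafish sugar chains with an unusual cap.

In breast, normal lobular capillaries can carry CD36 without detectable CD31, unlike most carcinoma vessels. Reports conflict, so capillary studies should check for this and count validated vessels with either marker.

That bias requires a poorly labelled form among the objects measured, and reliance on the label to find them. Neither applies here. Arterioles are selected by their walls, and these larger vessels ordinarily express CD31. No capillary enters the mean.

I would use standard CD31 immunohistochemistry with a haematoxylin counterstain and routine controls, then trace the lumens blind to donor group.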